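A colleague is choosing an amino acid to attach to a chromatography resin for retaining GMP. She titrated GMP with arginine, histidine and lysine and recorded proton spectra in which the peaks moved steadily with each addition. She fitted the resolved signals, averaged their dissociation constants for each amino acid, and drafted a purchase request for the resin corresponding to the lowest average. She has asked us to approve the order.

The purchase rests on an affinity ranking that these averages cannot secure. Protons on one molecule can yield constants different enough to change the winner. The extremes often belong to small or nearly linear shifts, which averaging treats as equal to good curves. She should reanalyze as follows.

1. Confirm fast exchange, which this analysis requires. Follow all resolved, nonexchanging protons and note any parts of GMP left unobserved.

2. Diagnose each proton by fitting δ = δ₀ + Δδmax·f. With amino acid concentration L in excess, f = L/(Kd + L). If Kd is near the GMP concentration P, use f = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.

3. Inspect each curve for saturation. A straight line fixes only Δδmax/Kd and supports no rank. Before believing an early plateau or an outlier, check reference drift, pH and metal binding, especially near the phosphate.

4. Find unstable fits by refitting several hundred times with varied starting values and one random point removed. That scatter understates the error, so obtain confidence intervals from replicates or a bootstrap.

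5. Where protons agree, or the outliers are small or nearly linear, fit one Kd to all curves for that amino acid and display the per-proton spread. This is the main correction, since it lets the larger shifts count most. Where large, saturating shifts conflict, report each apparent Kd instead. Warning signs are intervals for log Kd differences that exclude zero, or systematic residuals in those curves under the shared fit.

6. Rank about 10,000 draws from the bootstrap distributions and count how often each candidate takes each place.

7. Rerank with each proton withheld. Declare a winner only if it stays ahead, and otherwise identify the proton on which the choice depends.

Pooling remains unvalidated for amino acid–nucleotide binding, so she should confirm the order by another technique before buying in bulk.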